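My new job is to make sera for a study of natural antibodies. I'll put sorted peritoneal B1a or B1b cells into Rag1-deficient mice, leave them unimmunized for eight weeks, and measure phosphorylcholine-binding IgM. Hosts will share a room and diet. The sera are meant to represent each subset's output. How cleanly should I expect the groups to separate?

Background host antibody might seem a concern, but Rag1-deficient mice make none. I'm less comfortable naming a product after cells last inspected two months earlier. Given time, a sorted population can shift phenotype or yield ground to a few stowaways, and its output becomes a blend.

B1a recipients can wind up with both subsets, while B1b recipients remain largely B1b. The mechanism is open, results differ across labs, and I can't assume it applies without immunization. Still, my "B1a serum" could be partly the work of CD5-negative cells, so the groups may separate less than the subsets really do. I can't predict by how much.

To find out, I'll count a lavage from each mouse at the final bleed, gate B1 cells without CD5, and then use CD5 to obtain separate B1a and B1b numbers. I'll plot phosphorylcholine-specific IgM against each, within both groups. No sera get pooled or labelled by subset until I've seen what their mice contained.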